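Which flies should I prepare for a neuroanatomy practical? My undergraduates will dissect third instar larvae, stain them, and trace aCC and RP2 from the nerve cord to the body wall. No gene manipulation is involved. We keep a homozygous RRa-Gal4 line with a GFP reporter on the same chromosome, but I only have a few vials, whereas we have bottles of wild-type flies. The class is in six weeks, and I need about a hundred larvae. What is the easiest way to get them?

Most people would put a few driver males on plenty of wild-type virgins. You would get lots of larvae, but your students might find only one of their two neurons. All those offspring have a single driver-GFP chromosome, which usually lights up just aCC and its muscle 1 terminal in third instars. Homozygotes also show RP2, with terminals labeled on muscles 2, 9 and 10.

Spend the six weeks expanding the stock itself. Transfer the adults to fresh food every few days, move their progeny into bottles, and start the class egg lay about five days ahead at 25 °C.

Rehearse with a few larvae now, because this pattern has only been described qualitatively and does not hold in every lab's hands. Using the class protocol, stain for GFP and HRP, find RP2 behind aCC, and note what proportion of hemisegments show green terminals on each muscle. That tells you how many each student should examine. Don't count on anti-GFP amplification to recover RP2 in outcrossed animals unless you have tried it.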